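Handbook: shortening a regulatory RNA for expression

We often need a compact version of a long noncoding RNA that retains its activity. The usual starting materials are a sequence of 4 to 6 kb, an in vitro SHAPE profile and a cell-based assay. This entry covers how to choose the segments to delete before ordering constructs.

1. Predict the full-length structure twice, using SHAPE once and thermodynamics alone once. Allow unlimited pairing distance and sample alternatives. SHAPE captures the predominant refolded form, so an apparently dispensable loop may be half of an essential contact in cells. More sampling or slightly different SHAPE parameters may not expose it.
2. List distant helices as shared, SHAPE-only or thermodynamics-only, and rank each list separately by pairing probability. Averaging would hide candidates that only one model supports.
3. Provisionally protect both strands of the leaders on every list. Do this even where a thermodynamics-only strand is reactive or sits in a local hairpin, because transient and protein-dependent contacts can look that way in vitro.
4. Test these helices before fixing deletion boundaries, as the approach is lightly validated. Taking wild-type activity as 1, preserve helices whose compensatory double mutant clearly exceeds both single mutants and their product.
5. Assay every shortened construct against the full-length RNA. Both predictions can miss contacts, including pseudoknots, so absence from the lists does not make a deletion safe.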